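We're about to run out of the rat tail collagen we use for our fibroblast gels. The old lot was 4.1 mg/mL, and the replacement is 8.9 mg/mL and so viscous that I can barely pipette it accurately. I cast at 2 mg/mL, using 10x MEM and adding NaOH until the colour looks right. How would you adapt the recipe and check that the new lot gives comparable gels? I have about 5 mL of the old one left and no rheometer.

I'd dilute the new stock to 4.1 mg/mL in its own solvent, usually 20 mM acetic acid, and keep your recipe. Weigh 4.6 g into a sterile tube, add 5.4 mL of cold sterile acid and rock overnight at 4°C.

Per mL, mix 488 µL collagen, 100 µL 10x MEM, NaOH and water on ice, leaving room for cells. Titrate a cell-free batch to pH 7.2 to 7.4 with narrow-range strips, then fix that NaOH volume.

Compare triplicate 0.5 mL gels per lot for:

- Setting time at 37°C.
- Fibroblast spreading and viability at 24 hours.
- Contraction 24 and 48 hours after release.

Three runs use about 2.2 mL of old stock. If contraction differs consistently, try 1.5 and 2.5 mg/mL to find a match.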